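If three plasmids go into a dish together, does every responding cell express all three? Many do not, for unknown reasons, so counting by one marker overstates how many are fully equipped. Supplying a population with something does not ensure that it acts in every member.

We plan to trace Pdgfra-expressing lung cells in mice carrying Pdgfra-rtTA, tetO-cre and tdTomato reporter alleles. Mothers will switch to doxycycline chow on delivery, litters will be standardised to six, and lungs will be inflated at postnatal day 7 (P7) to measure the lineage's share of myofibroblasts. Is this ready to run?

The plan also takes supply as proof of coverage, and any cells missed will be counted as outsiders.

- The plasmid mixture corresponds to the mother's chow.
- Partly expressing cultures correspond to partly labelled lungs.
- Overestimated coverage here means an underestimated lineage contribution.

Newborns eat no chow, and milk probably carries too little drug. Chow alone reportedly labels much less efficiently, though the evidence is thin.

Extra DNA doesn't rescue lipid transfection, but here a different route helps. On the day of birth, inject each pup intraperitoneally with 100 mg/kg doxycycline, which is 10 µL per gram at 10 mg/mL. Then keep the mother on 625 mg/kg chow until P7. In the first litter, count the fraction of PDGFRα-positive cells that are red.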